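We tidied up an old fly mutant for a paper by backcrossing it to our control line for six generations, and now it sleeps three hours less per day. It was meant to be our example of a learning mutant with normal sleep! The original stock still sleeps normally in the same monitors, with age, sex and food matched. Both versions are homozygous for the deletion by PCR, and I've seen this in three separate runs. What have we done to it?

You've most likely crossed away a suppressor. Old mutant stocks can accumulate modifiers that mask a phenotype, so the deletion may really reduce sleep. Alternatively, a linked variant may cause short sleep in the new background, or you fixed an unrelated variant when making the line homozygous from a few flies.

I'd sort it out in this order:

1. Put the backcrossed deletion over a deficiency or independent null, with both heterozygous controls in matched backgrounds. Short sleep specifically in that combination implicates your gene, and a genomic rescue would clinch it.
2. Meanwhile, cross to the control again and derive three or more independent homozygous lines, plus wild-type sibling lines. If short sleep doesn't follow the deletion, you fixed something unrelated. Match eye colour, since white and mini-white can affect behaviour.
3. Retest learning in the backcrossed flies now, because that phenotype could depend on background too.
4. If you want to locate the suppressor, swap in chromosomes from the old stock one at a time. Keep both stocks going.

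For the paper, I wouldn't describe this mutant as having normal sleep. If the learning defect persists, short sleep could contribute, so try restoring sleep with gaboxadol (typically 0.1 mg/ml in food for two days) before training. If you simply need a normal sleeper, screening another backcrossed learning mutant may be quicker.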